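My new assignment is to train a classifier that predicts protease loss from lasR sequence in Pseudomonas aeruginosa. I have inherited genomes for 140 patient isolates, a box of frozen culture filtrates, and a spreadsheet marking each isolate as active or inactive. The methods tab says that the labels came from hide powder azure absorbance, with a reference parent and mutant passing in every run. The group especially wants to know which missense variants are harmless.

Every training label rests on hide powder alone, and that worries me. In some clinical backgrounds, this substrate barely registers a lasR defect that removes most casein and elastin degradation. The passing controls only vouch for their own background. My classifier could learn that damaging variants are harmless, and cross-validation against the same labels would not expose it.

So relabeling comes first. I need the filtrates normalized to harvest density and tested in replicate on milk agar and Elastin-Congo Red, with a wild-type dilution curve for each. Keeping the sequences out of sight, I will set boundaries between proficient and deficient controls, preferably with clinical pairs among them.

I will train on "reduced" where both activities are down and "intact" where both remain. The old score gets no vote. Mixed results go back to the bench and keep substrate-specific labels if they persist. Confirmed genotype mismatches stay in, since regulons differ.

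There is too little evidence to guess how many labels will change. I will count the changes myself before fitting anything.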